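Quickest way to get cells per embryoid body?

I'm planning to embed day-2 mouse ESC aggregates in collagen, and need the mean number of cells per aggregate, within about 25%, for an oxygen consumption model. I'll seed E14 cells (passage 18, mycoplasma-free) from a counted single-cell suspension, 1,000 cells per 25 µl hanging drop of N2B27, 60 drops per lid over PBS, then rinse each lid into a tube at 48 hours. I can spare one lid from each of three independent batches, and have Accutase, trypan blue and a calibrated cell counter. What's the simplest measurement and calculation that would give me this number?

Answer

The seeding number won't do, because E14 cells could double two or three times in 48 hours, with some dying along the way in N2B27. Diameter is also a poor shortcut, since a 10% error becomes about 30% in volume before you have guessed at packing. That leaves dissociating and counting, so the question is whether what reaches the counter represents what goes into your collagen.

There should be enough material. Sixty aggregates of a few thousand cells each give a few hundred thousand cells, which in 0.5 ml is comfortable for most counters. Incomplete digestion is unlikely to cost you 25% either, as day-2 aggregates are small, have little matrix and come apart readily in Accutase with pipetting. Counting straight from the diluted digest avoids losing cells in a spin.

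The rinse matters more. Some aggregates stay on the lid, and some drops may hold two or more, so 60 drops need not mean 60 aggregates in the tube. Recovering 45 and dividing by 60 would use up your whole tolerance. The rinse also brings along cells that never joined an aggregate. Trypan blue excludes the dead ones, but live strays would inflate your answer. Fortunately, aggregates sink within minutes while single cells mostly stay suspended.

So rinse each spare lid as you would for embedding, let the aggregates settle for about five minutes, and remove the supernatant. Move them with a BSA-coated wide-bore tip into 250 µl of Accutase in a small well, and immediately count them under the microscope. Incubate at 37°C for five to ten minutes, pipette to single cells, make up to 0.5 ml with medium, and count with trypan blue.

Cells per aggregate equals live cells per ml, corrected for the dye dilution, times 0.5 ml, divided by the number of aggregates you saw in that well. Use the mean of the three batches in your model. I'm fairly confident that will land within 25%.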